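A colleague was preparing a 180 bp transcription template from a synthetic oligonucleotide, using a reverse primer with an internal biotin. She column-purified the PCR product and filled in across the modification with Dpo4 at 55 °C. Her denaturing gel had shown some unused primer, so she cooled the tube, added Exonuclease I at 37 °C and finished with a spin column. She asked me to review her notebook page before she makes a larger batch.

Column-purify immediately after the 55 °C step, then add magnesium-containing buffer and the exonuclease. Dpo4 still works at 37 °C, where leftover primers can pair through short matches and be extended into dimers. Exonuclease I cannot digest these duplexes, and it may not reach the primers first. The added column prevents extension by removing polymerase and dNTPs. Direct addition is appropriate only when PCR has left no detectable primer. Evidence for this problem is only qualitative, so check the existing batch by PAGE for new bands between primer and template.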